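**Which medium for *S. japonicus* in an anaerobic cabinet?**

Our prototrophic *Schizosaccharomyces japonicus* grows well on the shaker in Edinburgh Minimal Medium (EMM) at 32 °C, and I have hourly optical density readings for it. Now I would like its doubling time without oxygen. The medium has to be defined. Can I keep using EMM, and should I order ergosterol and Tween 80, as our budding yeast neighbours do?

**Best answer:** This species substitutes hopanoids for sterols, so it grows anaerobically without sterol supplements. EMM can support roughly aerobic rates at 37 °C, but laboratories disagree about that medium for unknown reasons. Try it in your cabinet at 32 °C before committing.

Passage an aerobic EMM overnight culture through oxygen-purged EMM until exponential growth ends, then inoculate fresh flasks and measure those. Direct transfer misleads because lipids made in air sustain a few divisions. Include aerobic EMM, plus yeast extract with supplements (YES) with and without oxygen. Anaerobic YES is your positive control, while anaerobic *S. pombe* should stop growing.

If EMM works, divide ln(2) by the exponential slope of ln(optical density) against time to get your doubling time.

If your strain fails only in anaerobic EMM, use this tested, defined recipe: yeast nitrogen base without amino acids, 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine. Keep everything, even for your prototroph. It needs neither ergosterol nor Tween 80.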